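How can a working inhibitor look idle? In cells lining blood vessels, DLC1 blocks activation of the signalling protein Rho at the bottom membrane. Whole-cell extracts miss this because they include active Rho from everywhere else, but imaging that membrane reveals it. Totals can bury local behaviour.

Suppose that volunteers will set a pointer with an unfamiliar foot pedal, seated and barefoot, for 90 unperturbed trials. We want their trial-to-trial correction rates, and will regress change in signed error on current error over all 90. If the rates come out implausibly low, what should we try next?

That fit merges stretches in which people may be doing different things, so either can obscure the other. Settled performance corresponds to the bottom membrane, and learning the pedal to the rest of the cell, although the division here lies in time. In hand movements, large, same-signed early errors depress the rate. Suspect the same of feet before declaring them poor at correcting, and estimate from each person's steady state:

1. Compute the robust mean error of the last ten trials, with its 95% confidence interval.
2. Add earlier trials singly, recomputing until all are included.
3. Keep the window with the narrowest interval, and confirm that its errors are flat and near zero.
4. Refit there robustly, with an intercept, and report minus the slope. It should rise if acquisition was responsible.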